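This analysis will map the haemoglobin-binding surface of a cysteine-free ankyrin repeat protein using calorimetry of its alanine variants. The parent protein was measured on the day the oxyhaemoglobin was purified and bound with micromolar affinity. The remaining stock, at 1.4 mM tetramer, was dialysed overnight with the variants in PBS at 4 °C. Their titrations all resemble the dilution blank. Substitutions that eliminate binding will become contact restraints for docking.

Only the variants met oxyhaemoglobin that had spent a night at millimolar concentration without reductant. That handling can erase binding, probably oxidatively, so their traces cannot yet define contacts. We will remeasure parent and variants using fresh proteins dialysed in PBS with fresh 1 mM β-mercaptoethanol, subtracting a haemoglobin-into-dialysate blank. Because evidence for this artefact is limited, we will also test the parent against the old stock. A substitution will inform docking only if the protected parent binds, the variant does not, and a pull-down confirms the defect.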